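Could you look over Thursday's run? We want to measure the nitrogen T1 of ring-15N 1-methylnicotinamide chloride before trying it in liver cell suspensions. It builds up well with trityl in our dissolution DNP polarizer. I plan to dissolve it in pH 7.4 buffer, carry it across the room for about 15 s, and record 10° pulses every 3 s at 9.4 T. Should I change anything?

Your ring nitrogen carries a methyl group, so it has no lone pair available to take up a proton. This compound survives neutral transfer, and you can keep your buffer.

The trouble arises with unmethylated ring-15N nicotinamide, which loses nearly all its polarization crossing low fields at neutral pH, possibly through proton exchange. That molecule needs ordinary water at pH 12–13, where it survives without a protective additive or transfer magnet. Its lifetime keeps improving far above its pKa of 3.35. D2O does not rescue it at neutral pH and can lower its T1 and polarization in base.

For your compound, dissolve at pH 7.4, carry it over promptly and acquire as planned. Fit the peak integrals to an exponential to obtain T1obs, then calculate 1/T1 = 1/T1obs + ln(cos α)/TR. With your settings, the pulse correction subtracts about 0.005 per second.

The evidence on these compounds is limited and varies between labs, so compare first-spectrum signals after two different carrying times before committing any cells.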